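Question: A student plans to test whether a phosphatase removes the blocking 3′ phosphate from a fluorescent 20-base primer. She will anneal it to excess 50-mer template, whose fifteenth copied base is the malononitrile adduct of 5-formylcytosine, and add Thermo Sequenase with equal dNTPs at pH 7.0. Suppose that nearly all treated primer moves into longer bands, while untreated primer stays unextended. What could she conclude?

Model answer: The template includes a site where alternative substrates compete, and if one is difficult to extend from, product lengths will reflect the mixture supplied. At this pH, the enzyme places A or G opposite the adduct and pauses after A. Anyone needing full-length copies would do better with 37.5 µM dATP and 150 µM dGTP.

Her question, though, is only whether extension can start. A strand that pauses at the adduct has already gained about fifteen nucleotides, so it must have been unblocked, and it is easily resolved from unused primer. Pausing may well occur, but merely redistributes signal among the longer bands. She can keep equal dNTPs, add those bands together, and conclude that the phosphatase unblocked nearly all the primer.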